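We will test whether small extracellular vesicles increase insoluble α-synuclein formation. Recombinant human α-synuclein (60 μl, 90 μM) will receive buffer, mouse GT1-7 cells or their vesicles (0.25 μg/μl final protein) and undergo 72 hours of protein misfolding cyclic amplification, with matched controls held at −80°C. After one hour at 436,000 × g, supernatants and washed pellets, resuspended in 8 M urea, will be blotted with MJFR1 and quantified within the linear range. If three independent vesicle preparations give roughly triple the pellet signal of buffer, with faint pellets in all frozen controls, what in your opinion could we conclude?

The obvious reading is that the vesicles promote conversion of recombinant α-synuclein into an insoluble form during cyclic amplification.

This would be undone if mouse α-synuclein carried by the vesicles supplied the extra signal, since vesicles also pellet at this speed. However, MJFR1 recognizes human α-synuclein and is not expected to detect the mouse protein appreciably. The amounts are also against it. Each reaction contains roughly 78 μg of recombinant protein and only 15 μg of total vesicle protein, of which α-synuclein would be a tiny fraction. Most directly, the frozen controls contain the same vesicles and give faint pellets, so neither their cargo nor simple carryover of monomer accounts for the increase.

The straightforward interpretation holds. Across three independent preparations, GT1-7 vesicles roughly triple the insoluble human α-synuclein recovered after 72 hours of amplification compared with buffer. The assay does not identify the responsible vesicle component or the structure of the aggregates, but it supports the conclusion that these vesicles promote aggregation in vitro.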